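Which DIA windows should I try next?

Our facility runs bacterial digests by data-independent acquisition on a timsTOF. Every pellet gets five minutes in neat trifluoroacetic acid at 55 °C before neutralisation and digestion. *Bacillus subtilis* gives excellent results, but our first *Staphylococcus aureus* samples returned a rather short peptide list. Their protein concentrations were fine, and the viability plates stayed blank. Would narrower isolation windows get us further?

You carried acid-only lysis over to *S. aureus*, where it can cost roughly two thirds of peptide identifications despite suiting *Bacillus*. Blank plates and normal protein concentrations cannot exclude this.

Before changing windows, split one culture and prepare triplicates by your current method and by bead-beating. For the latter, heat in 2% SDS, beat with 0.1 mm silica (three 45-second cycles, 6.5 m/s), and clean up with SP3. Inject equal peptide amounts with identical settings, disable match-between-runs, and count peptides. The penalty may vary by strain, but keep acid only if depth is comparable.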